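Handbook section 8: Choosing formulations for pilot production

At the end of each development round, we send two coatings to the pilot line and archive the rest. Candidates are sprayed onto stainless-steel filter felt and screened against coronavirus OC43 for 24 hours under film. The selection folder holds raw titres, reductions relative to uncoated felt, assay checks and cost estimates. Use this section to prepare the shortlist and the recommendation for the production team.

Each reduction in the folder comes from subtracting the coated log titre from the uncoated one, so it measures improvement over steel. Wet steel filter can itself lower recoverable OC43 by four to five logs in a day. Useful candidates may then score near zero and be archived by mistake.

1. Read the raw titres first. Uncoated losses well above 1 log, or values near the detection limit, warrant a repeat. Check the minimum control recovery in ISO 21702 too. Tight replicates and passed neutralisation checks cannot exclude an active substrate.

2. Include at least three empty sterile plastic dishes in the repeat. Match inoculum, film, incubation and recovery, so that they show what time alone does. Recover additional bare felt immediately for a baseline.

3. Calculate mean log₁₀ titres per cm² for baseline (U₀), plastic (P), uncoated felt (U) and each candidate (C). Separate the losses by tabulating decay (U₀ − P), substrate activity (P − U), article activity (P − C) and standard reduction (U − C).

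4. Compare U with P. If they are close and comfortably detectable, rank on U − C. If both collapse, shorten the exposure, because too little virus survives to distinguish candidates.

5. If U is far below P, add a drying test, since steel may be inactive during brief drying. Place 75 µL on 2.5 cm squares and plastic, leave uncovered in a safety cabinet until dry (about three hours), recover and titrate. Rank on U − C only after confirming that U stays near P.

6. Give production both wet and dry results, because an active coating may still be worse than bare felt in wet service. Mark P − C as nonstandard and note that exposed metal may contribute. Lower recovery can also mean retained virus.

7. Limit the recommendation to the virus, felt and exposure tested. Evidence for this steel effect is limited, and other viruses may barely respond, so recheck each new combination.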